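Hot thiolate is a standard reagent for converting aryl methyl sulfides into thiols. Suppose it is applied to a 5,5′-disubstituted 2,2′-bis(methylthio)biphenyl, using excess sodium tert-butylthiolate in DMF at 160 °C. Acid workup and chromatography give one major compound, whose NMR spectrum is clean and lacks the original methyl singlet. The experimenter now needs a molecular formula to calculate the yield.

Count the product's sulfur atoms by high-resolution mass spectrometry with a soft ion source. The values to look for come from simple bookkeeping.

Each exchange of methyl for hydrogen removes CH₂, so the dithiol is 28.031 lighter than the precursor. Forming the disulfide removes another 2.016, making 30.047. These conditions can also expel a sulfur atom, worth 31.972, to give the dibenzothiophene at a total loss of 62.019. That can be the main product, plausibly because the new ring is aromatic.

All three changes remove the methyl signal while preserving symmetry and coupling, which explains why a clean spectrum can be assigned a formula 32 units too heavy. Chemical shift is more informative. Closure flattens the biaryl and deshields the protons ortho to its central bond, so a finely split peak beyond about δ 8 in CDCl₃ is an early clue when judged against similar compounds.

The reaction's generality is untested, so use the formula you measure. If the light ion might have formed inside the spectrometer, check the bulk sulfur content too.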